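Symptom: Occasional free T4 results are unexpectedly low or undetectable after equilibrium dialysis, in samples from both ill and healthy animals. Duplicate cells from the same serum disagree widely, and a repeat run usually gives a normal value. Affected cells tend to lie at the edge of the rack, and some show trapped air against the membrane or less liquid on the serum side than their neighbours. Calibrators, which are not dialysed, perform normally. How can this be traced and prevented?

The likeliest cause is incomplete dialysis in individual cells, because trapped air or a short fill reduces contact with the membrane. Undialysed calibrators bypass this step, so they cannot reveal it.

- Trapped air is prevented by wetting membranes as directed, filling slowly with the tip against the wall, and tapping out bubbles before sealing. Check fill volumes at the same time.
- Evaporation or outward leakage would explain the lost liquid. Replace worn seals, tighten evenly and use a humidified incubator. Serum leaking through the membrane usually gives high results instead.
- Cool edge positions slow equilibration and lower the free fraction. Prewarm the buffer and rack, hold at 37°C for the full validated time, and keep away from the door.

To separate these, dialyse one serum pool in edge and centre positions, noting bubbles and weighing each sealed cell (or the whole unit) before and after incubation. Repeat with the cells swapped around. Failures that follow a cell implicate its seal, while those staying at the edge indicate temperature or, with weight loss, evaporation. Low results with bubbles but stable weight point to filling. If none fits, try a new membrane lot.

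Meanwhile, fill the outer positions with buffer blanks and include a dialysed control in every run. Repeat any sample with bubbles, volume loss or duplicates differing by more than about 15 to 20%, rather than averaging.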